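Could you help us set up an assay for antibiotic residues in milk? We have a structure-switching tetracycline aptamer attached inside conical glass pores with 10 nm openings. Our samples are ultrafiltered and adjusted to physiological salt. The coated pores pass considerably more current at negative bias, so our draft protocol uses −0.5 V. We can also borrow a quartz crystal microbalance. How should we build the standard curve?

Plan to build it near +0.5 V, on your low-current branch. When an aptamer layer contracts, its denser charge strengthens rectification, while ions are thought to cross it more slowly. Both changes reduce the small current, but they pull the large current in opposite directions. Expansion reverses each effect. Either way, your draft protocol could make contaminated milk look clean.

1. Add tetracycline to the tethered aptamer on the microbalance. A frequency rise suggests contraction, which predicts a falling current at +0.5 V. Expansion predicts a rising current.
2. Collect complete sweeps in residue-free milk filtrate and in spiked portions, keeping salt and pH matched.
3. Plot I/I(blank) − 1 at +0.5 V against concentration. Include very dilute standards, since the plateau can arrive well below the solution dissociation constant.
4. Run the same series on a scrambled-sequence pore, which should stay flat.

This behaviour is supported by only a couple of aptamers in one pipette design. Milk components may also alter surface charge, so compare both polarities in your filtrate before finalising the protocol.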